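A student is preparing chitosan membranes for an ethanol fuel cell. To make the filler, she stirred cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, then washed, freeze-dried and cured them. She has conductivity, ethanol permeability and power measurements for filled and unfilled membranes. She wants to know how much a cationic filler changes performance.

**1. Can these measurements answer her question?**

They cannot yet, because her filler may be plain cellulose. At pH 4 the silane probably condenses too slowly to survive washing, leaving almost nothing to cure. She should wash some filler with ethanol and look for a positive zeta potential and alkyl carbon-13 NMR signals at 12–33 ppm, using untreated fibrils as a reference.

**2. How should she replace a failed batch?**

She should stir the methanolic silane, about 60 mmol per gram of cellulose, in water at pH 8 for two hours. Next she adds the fibrils in methanol to reach roughly 2:1 water/methanol, restores pH 8, and stirs for 24 hours unheated. She then washes with water, freeze-dries, cures at 110 °C for one to three hours, and repeats the retention checks.

**3. Will the new filler improve the cell?**

It may stiffen the membrane and reduce ethanol permeability, yet barely change conductivity and even lower power, possibly through aggregation. She should inspect it by electron microscopy and compare against both unfilled chitosan and untreated fibrils at equal loading.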